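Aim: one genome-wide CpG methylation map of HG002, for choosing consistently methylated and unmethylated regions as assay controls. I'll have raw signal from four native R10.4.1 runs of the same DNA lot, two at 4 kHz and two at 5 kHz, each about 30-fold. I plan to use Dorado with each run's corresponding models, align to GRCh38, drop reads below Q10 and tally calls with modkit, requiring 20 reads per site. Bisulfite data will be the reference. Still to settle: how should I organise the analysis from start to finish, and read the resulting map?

The four runs measure the same DNA, so they should combine into one map of roughly 120-fold coverage.

Could sampling rate spoil that? At about 400 bases per second, 4 kHz gives roughly 10 measurements per base and 5 kHz gives 12.5. Each model is trained for its own rate, and any remaining bias of a few percentage points cannot turn a nearly unmethylated region into a nearly fully methylated one.

I will basecall each run with its matching basecalling and CpG modification models, using a Dorado release that supports them. I will then align with MM/ML tags preserved, filter at Q10 and run modkit pileup, combining strands and summing 5mC with 5hmC, as bisulfite does. After routine comparison of each run with bisulfite, I will pool counts and apply the 20-read minimum.

Each value estimates the fraction of molecules methylated. I will choose uniquely mapping regions with several consecutive CpGs above 90% or below 10% in all runs and in bisulfite. The pooled map is sound for selecting those controls.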